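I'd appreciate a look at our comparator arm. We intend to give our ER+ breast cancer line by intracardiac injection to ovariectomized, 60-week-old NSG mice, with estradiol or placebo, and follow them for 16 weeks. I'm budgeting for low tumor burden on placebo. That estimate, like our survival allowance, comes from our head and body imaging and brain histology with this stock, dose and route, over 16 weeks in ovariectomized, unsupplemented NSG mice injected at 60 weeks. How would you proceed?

I would run it as you describe. Expecting little disease on placebo is risky when the expectation is borrowed from young animals, because a line that estradiol drives in young hosts can grow throughout aged NSG mice without it, even after ovariectomy. Your estimate was measured in aged, ovariectomized, unsupplemented NSG mice, in both brain and body, over the full study length. It already answers the question a pilot would ask.

1. Size the arms from your recorded burden and the estradiol effect you want to detect, then divide by your expected surviving fraction.
2. Randomize mice to estradiol or placebo, and balance the arms across injection days.
3. Inject your established dose, and image head and body against tumor-free background on your normal schedule.
4. Apply your standard humane endpoints to both arms.
5. Count brain lesions blind, and compare the arms for brain and extracranial burden.

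Keep the placebo group as your low-burden comparator and go ahead with the budget you have.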